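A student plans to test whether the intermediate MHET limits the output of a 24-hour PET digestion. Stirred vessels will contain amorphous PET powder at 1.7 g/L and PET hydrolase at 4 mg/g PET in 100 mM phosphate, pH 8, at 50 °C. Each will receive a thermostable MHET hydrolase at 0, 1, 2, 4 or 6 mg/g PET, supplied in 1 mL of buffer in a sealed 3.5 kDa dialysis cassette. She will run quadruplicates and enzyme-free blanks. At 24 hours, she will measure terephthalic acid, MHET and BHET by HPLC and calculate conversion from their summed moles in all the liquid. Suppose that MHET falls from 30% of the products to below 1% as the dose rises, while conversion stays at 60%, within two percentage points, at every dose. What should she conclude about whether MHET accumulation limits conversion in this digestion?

A PET repeat unit weighs about 192 g/mol, so the vessels contain roughly 8.9 mM of units. At 60% conversion, about 5.3 mM has dissolved, and MHET falls from about 1.6 mm without the second enzyme to around 0.05 mM or less. Turning MHET into terephthalic acid leaves the summed moles unchanged, so measured conversion rises only if more material is digested.

Could a benefit have been cancelled by some harm from the added enzyme? A second protein might coat the powder and displace the PET hydrolase, but here the membrane keeps it away from both. Hydrolyzing MHET releases acid, but an extra 1.6 mM in 100 mM phosphate should shift the pH by less than a tenth of a unit. Products inside the cassette are counted because she includes all the liquid. Cancellation would also have to be nearly exact at every dose, which is improbable.

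The cassette might instead have kept the enzyme from its substrate. The fall in MHET shows that the enzyme works and that MHET reaches it. However, that measurement describes hour 24, and clearing a whole vessel through a small membrane can take hours. If the PET hydrolase remains active, a delay matters little, since digestion should pick up as inhibition lifts. If it loses activity early, MHET could have slowed it during its working life and been cleared only afterward. This is the one real opening that the endpoint leaves.

Alternatively, all vessels may have exhausted the readily digestible polymer by 24 hours. MHET could then affect the early rate without affecting the yield, but yield is what she asked about, so her answer would stand.

She should conclude that MHET accumulation probably does not limit the 24-hour conversion under these conditions, since removing nearly all of it gains no more than about two percentage points. Before stating that firmly, she should sample the zero and highest doses during the first few hours, to confirm that the cassette keeps MHET low while PET is still being digested.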